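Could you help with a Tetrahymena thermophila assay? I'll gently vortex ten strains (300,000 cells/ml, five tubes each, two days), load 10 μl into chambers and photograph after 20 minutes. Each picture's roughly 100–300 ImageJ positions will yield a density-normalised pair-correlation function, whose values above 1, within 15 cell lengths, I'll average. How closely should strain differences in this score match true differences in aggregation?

Strain differences in your score should follow true differences in aggregation closely, although strains within a few percent of each other may not be ranked reliably.

The pair-correlation function compares the number of cell pairs at each distance with the number expected if those same cells were scattered randomly. A picture with 300 cells therefore has essentially the same expected curve as one with 100, provided the cells behave alike.

Cell number could still enter through your averaging, because sparse pictures give noisier curves, and keeping only values above 1 turns some noise into a positive score. As a rough estimate, with a field of several square millimetres and bins one cell length wide, randomly placed cells would score about 1.10 with 100 positions and 1.03 with 300. Even that modest gap would require one strain to sit consistently at the bottom of your range and another at the top. You are loading every strain at the same concentration, so counts should vary mainly from picture to picture, and averaging over five tubes and two days should shrink the difference to a few hundredths or less.

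The shared vortexing and 20-minute wait also give every strain the same opportunity to regroup. Compare strain means with tubes as replicates and day as a block, and read a consistently higher score as stronger aggregation under these conditions.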